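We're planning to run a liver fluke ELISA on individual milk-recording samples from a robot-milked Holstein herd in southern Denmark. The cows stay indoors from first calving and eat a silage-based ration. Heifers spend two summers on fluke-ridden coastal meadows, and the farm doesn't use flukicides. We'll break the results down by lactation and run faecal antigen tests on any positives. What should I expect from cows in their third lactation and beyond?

Expect that some will be positive, possibly strongly. Cows housed all year can have fluke antibodies years after they last grazed, probably because the flukes they acquired as heifers survive without treatment. Measuring the antibodies in milk doesn't change that.

Some may have faecal antigen too. In an untreated cow this indicates live flukes, whenever they arrived. High antibody readings, antigen and even eggs can all occur in cows that no longer graze, so reading them as proof of recent infection could send you searching the barn for a source that isn't there.

To find out whether adults are being infected, first confirm each age group's history, including treatments, any outdoor dry periods and any fresh grass brought inside. Then pick untreated, antibody-negative cows in spring and retest them about four weeks after the heifers come in. Follow negative heifers by blood sample over the same period.

If cows turn positive, trace their exposure and include them in control. If only heifers do, begin by trying treatment and grazing changes in that group, and keep the negative cows on your testing schedule.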